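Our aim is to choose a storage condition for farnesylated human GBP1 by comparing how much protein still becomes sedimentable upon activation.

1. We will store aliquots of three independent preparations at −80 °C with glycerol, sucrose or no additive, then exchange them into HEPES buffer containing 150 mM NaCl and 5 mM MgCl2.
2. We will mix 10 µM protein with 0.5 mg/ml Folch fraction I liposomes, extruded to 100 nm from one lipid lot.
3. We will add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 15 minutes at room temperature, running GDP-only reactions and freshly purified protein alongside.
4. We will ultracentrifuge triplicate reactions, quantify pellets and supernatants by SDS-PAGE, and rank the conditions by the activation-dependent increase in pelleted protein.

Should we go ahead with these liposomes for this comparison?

At 0.5 mg/ml, the liposomes supply roughly 650 µM lipid, about half of it in the outer leaflet. That leaves only 30 or so exposed lipids per GBP1 molecule, so a dense coat could come close to filling the surface. My first worry is therefore a ceiling. If the membrane filled before the active protein ran out, a partly damaged sample could pellet as well as a fresh one.

However, membrane binding is not the only route into the pellet. With GDP and aluminium fluoride, farnesylated GBP1 exposes its lipid tail and also assembles into polymers, and at 10 µM I expect much of the protein that finds no room on a liposome to sediment that way. Adding lipid should mainly shift protein from polymers to coats, with little change in the total. That ambiguity would matter if the aim were to measure membrane binding, but the aim is to measure how much protein becomes sedimentable. Both routes need nucleotide binding, the conformational switch and the farnesyl group, so both count.

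I also wonder whether the signal could rise and fall within 15 minutes. With GTP it could, because the assemblies come apart as the nucleotide is used up. GDP with aluminium fluoride holds the activated state, and the nucleotide is in twentyfold excess, so I expect a stable endpoint. It may hide modest differences in assembly speed, but it suits a comparison of how much protein remains competent.

The other ways I can see the ranking going wrong are already covered. Protein aggregated by freezing will pellet with GDP alone and be subtracted, while measuring the supernatants will reveal unequal recovery. Glycerol or sucrose could change sedimentation through density and viscosity, but the buffer exchange removes them. Small liposomes may pellet incompletely when bare, but a protein coat makes them much denser, and one lot extruded to one size keeps that behaviour comparable. Fresh protein shows what full activity looks like, and three preparations guard against a batch peculiarity.

I am fairly confident that this design answers the storage question, and I would go ahead with these liposomes as written.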